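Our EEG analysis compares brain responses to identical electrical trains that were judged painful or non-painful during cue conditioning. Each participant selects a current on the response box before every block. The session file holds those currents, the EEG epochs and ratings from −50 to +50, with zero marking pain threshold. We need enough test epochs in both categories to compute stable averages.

These epochs come from currents chosen under personal control but received unpredictably, when they can hurt considerably more.

1. Calibrate five pulses to −5 or lower and test with at most three, to offset some of this increase.
2. Pilot the full task, because most epochs may still be painful. Aim for half.
3. If too many hurt, try two pulses or −10. Pilot again, since neither remedy is established.
4. Log ratings beside currents, because recalibrating preserves the bias, and pain can grow while rising currents resemble habituation.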